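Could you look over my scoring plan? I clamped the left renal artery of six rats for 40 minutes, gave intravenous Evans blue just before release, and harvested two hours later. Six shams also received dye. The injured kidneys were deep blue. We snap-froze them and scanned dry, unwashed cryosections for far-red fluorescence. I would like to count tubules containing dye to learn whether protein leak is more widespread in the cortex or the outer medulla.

Your count suits these images. Dye scoring becomes misleading when thin paraffin sections are viewed in brightfield, where leaked Evans blue can be invisible even though the organ was dark blue. You scanned unwashed cryosections for fluorescence. The tissue met no processing solvents, and fluorescence detects far less dye than the eye can see as blue, so go ahead.

1. Confirm that all scans share the same exposure and gain and are not saturated.
2. Set one positivity threshold from the sham tubules. Check autofluorescence on a dye-free kidney if you have one.
3. Code the images, outline the cortex and outer medulla, and sample fields on a regular grid.
4. Count a tubule as positive if it has luminal or diffuse cytoplasmic signal above the threshold. Leave out vessels and small reabsorption droplets, since both can contain dye in healthy kidneys.
5. Calculate 100 × positive tubules / tubules examined for each zone.

Compare the two zones within each rat, and report the sham values alongside. Treat the animal as the replicate.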